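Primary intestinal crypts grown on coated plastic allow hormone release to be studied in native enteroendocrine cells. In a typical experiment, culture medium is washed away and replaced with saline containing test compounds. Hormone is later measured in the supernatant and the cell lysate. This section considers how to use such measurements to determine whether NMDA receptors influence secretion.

The central precaution is to retain Mg²⁺. Because it blocks the channel at rest, omitting it seems natural, yet established crypts can then detach rapidly. Calcium probably substitutes poorly in integrin binding. The GLUTag line tolerates omission and so gives no warning.

Begin with a wash and stimulation saline of 138 mM NaCl, 4.5 mM KCl, 4.2 mM NaHCO₃, 1.2 mM NaH₂PO₄, 2.6 mM CaCl₂, 1.2 mM MgCl₂ and 10 mM HEPES, at pH 7.4. Supplement it with 1 mM glucose, 0.1% fatty-acid-free BSA and 10 µM glycine.

Lower the stimulation Mg²⁺ only after rehearsing the whole procedure at 1.2, 0.6, 0.3 and 0.1 mM, counting the same fields beforehand and afterwards. Select the smallest concentration that preserves attachment, basal secretion and the forskolin/IBMX response without extra LDH leakage.

Next, account for the remaining block. The neuronal expression 1 / (1 + [Mg²⁺] × exp(−0.062V) / 3.57), in mM and mV, predicts about 22% unblocked at 0.3 mM and −60 mV. Negative findings are therefore inconclusive.

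When no reduction is tolerated, modest KCl depolarization may help, with matched controls for its own stimulatory effect. Alternatively, use a tolerant line with confirmed receptor subunits and hormone. GLUTag serves for GLP-1 but poorly for PYY.

Apply antagonists separately and alongside agonist plus glycine, trying both 10 and 300 µM glycine. Secretion may move either way, and GluN1 knockdown helps establish specificity.

Finally, verify attachment in each experiment, clear supernatants by centrifugation, and calculate 100 × supernatant / (supernatant + lysate) from hormone amounts. An increase is suspect whenever cells or total hormone have been lost.

The detachment warning derives from one laboratory, without quantification or a proven mechanism. These workarounds require local validation, and intact tissue or embedded organoids may be unaffected.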